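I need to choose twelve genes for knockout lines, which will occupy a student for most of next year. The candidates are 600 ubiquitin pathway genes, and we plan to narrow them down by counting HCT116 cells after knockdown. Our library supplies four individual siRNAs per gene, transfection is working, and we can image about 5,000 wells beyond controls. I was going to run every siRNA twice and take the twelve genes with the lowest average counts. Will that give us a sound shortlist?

Put each gene's four siRNAs together in one well, so that you can afford to challenge the leaders with new sequences. Your shortlist's main threat is sequence-specific off-target activity, which returns in every repeat. Your plan spends 4,800 wells on a ranking that pools should roughly match with 1,200, leaving almost nothing for validation.

1. Check the format first, because support for pooling is narrow and findings differ between labs. Screen a subset both pooled and singly, with equal replication. Correlate each format's gene scores with the average of independent siRNAs from another vendor. Expect low correlations, and bootstrap over genes to judge their difference. Proceed with pools unless singles clearly win.

2. Mix the four siRNAs equally, keeping the total at a single siRNA's concentration, such as 20 nM.

3. Perform two independent replicates. The second reveals technical failures, and a third adds little when the first two agree well.

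4. Normalize each plate. Calculate y = log2(count + 1), then z = (y − median)/(1.4826 × median absolute deviation), taking both statistics from the y values of that plate's library wells. This assumes most genes have little effect, so avoid grouping likely essential genes on one plate.

5. Average the two z values for each gene and sort them, with the most negative first.

6. Devote the remaining wells to different sequences, working down from the top and going well beyond twelve genes. Use one siRNA per well here, since you now need to see whether individual sequences agree. Matching duplicates of a pool do not validate its target.

7. Choose your twelve from genes for which several independent sequences reduce cell number.

Pooling may work by diluting each sequence's side effects while all four attack the intended transcript. It does not guarantee greater accuracy, so let the confirmation results decide where the student's year goes.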